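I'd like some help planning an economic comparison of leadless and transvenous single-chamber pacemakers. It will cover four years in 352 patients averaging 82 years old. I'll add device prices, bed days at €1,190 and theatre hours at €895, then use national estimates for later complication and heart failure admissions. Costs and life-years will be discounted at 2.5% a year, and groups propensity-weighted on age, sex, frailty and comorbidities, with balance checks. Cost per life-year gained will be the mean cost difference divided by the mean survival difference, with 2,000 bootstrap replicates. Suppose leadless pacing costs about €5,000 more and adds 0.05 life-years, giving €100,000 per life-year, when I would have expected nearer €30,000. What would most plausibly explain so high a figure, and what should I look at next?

Let's write €5,000 over 0.05 years, which is about 18 days. To reach €30,000, we need either 61 days gained or a cost gap of €1,500.

Discounting can't plausibly do that, since 2.5% reduces even year-four values by only about 9%.

What might fail to cancel between groups? National estimates could hide savings on lead and pocket complications, but as a rough illustration, three fewer €15,000 admissions per hundred patients saves just €450 each. Selection could matter more, because leadless recipients often have infection risks or poor venous access that broad comorbidity measures miss. To hide 43 days, that would have to add roughly six percentage points to four-year mortality after weighting. This is possible, but we have no sign of it yet.

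Most plausibly, we are dividing a real device premium by a tiny survival gain. Both devices provide the same pacing, and avoiding mostly nonfatal complications buys little extra life at 82. Next we should split the €5,000 into its components, calculate the threshold device price and check the reasons for device choice. We should also plot the bootstrap cost and survival pairs with an acceptability curve, since the survival difference probably spans zero, making €100,000 very imprecise.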